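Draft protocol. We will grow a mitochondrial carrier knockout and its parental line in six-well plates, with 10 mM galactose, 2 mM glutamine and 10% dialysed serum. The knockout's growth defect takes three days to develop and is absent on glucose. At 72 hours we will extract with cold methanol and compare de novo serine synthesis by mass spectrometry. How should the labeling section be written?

Comments. The condition that brings out your defect takes days to act, whereas a labeling measurement can take minutes. With such a gap, it is easy to restrict yourself needlessly to tracers already in the medium, however poorly they reach the pathway. A state built slowly can outlast a brief visit from a faster tracer.

Here, galactose enters glycolysis slowly, and glutamine puts little label into the precursor, 3-phosphoglycerate (3-PG). A real block could be lost among faint signals. The tracer need not be the growth sugar: a short glucose pulse labels 3-PG well and leaves the established block visible, unless glucose reverses it within minutes.

1. Pilot the lowest [U-¹³C₆]glucose dose that labels 3-PG well.
2. At 72 hours, add it as a small, concentrated spike, without washing or changing the medium.
3. Quench separate wells at 10 and 30 minutes, at least three per line and time.
4. Confirm substantial, similar M+3 fractions in 3-PG, then compare those in phosphoserine and serine.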